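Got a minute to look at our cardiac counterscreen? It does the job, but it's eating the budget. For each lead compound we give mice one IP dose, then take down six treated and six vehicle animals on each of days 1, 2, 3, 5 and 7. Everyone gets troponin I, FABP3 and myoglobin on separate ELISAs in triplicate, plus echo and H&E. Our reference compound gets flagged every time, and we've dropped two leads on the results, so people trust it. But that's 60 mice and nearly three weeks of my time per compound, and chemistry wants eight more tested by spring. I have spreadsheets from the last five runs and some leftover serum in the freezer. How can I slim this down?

I'd aim for one cohort of six treated and six vehicle mice, with two survival bleeds for troponin I, then echo and H&E on day 7. That takes you from 60 mice to 12.

First, reanalyze your five runs using only those readouts, and check that you would still flag the reference and both dropped leads. Then trim as follows:

- Bleed at the most informative times in your data, probably days 1 and 2, since troponin can rise while mice look well and fade before they get sick. Its duration varies between models and labs, so check your spreadsheets. Add 6 to 8 hours if volume allows, since your schedule could miss an early peak. Keep the total within about 10% of blood volume.
- Drop myoglobin, which isn't cardiac specific, and FABP3 unless it ever changed a decision.
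- Run duplicates if your replicate CVs are under about 10 to 15%.
- Test two or three leads against one concurrent vehicle group of eight. Eight leads in three batches would need 72 mice, plus three or four reference animals per batch.

Use the leftover serum to check whether troponin remains detectable at the dilution that small bleeds require. If it doesn't, add one early terminal group, making 24 mice per standalone run.

Include the reference in the first batch to confirm that the shorter design works, bank spare serum, and reserve the full time course for borderline compounds. Flag a clear troponin rise even if echo and H&E look normal, since both can miss injury.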